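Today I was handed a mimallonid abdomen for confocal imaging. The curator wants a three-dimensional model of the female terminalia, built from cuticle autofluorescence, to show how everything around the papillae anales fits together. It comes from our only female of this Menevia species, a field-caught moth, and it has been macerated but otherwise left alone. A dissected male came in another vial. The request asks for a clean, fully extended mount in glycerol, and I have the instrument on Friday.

My instinct is to rinse and stretch her straight away, since stray bristles clutter a scan. But the model can only contain what survives mounting. Females in this family may carry loose setae, apparently from mating, in pouches next to the papillae. Extension by itself can force out most of them, so I could produce a beautiful model of pouches that I had emptied. The essential record therefore has to be made at the stereomicroscope, while she is still retracted.

I will start with the male, photographing thick, detachable setae at his valve bases, in his membranous pockets and in the vial fluid, with minimal handling. She gets her own tools and a clean dish of water, or I could be the source of any match.

Next I will take dorsal and ventral focus stacks of her, submerged, unbrushed and unflushed, removing only scales that hide the area. These must be fit for the paper. I will log each pouch's position and fullness by her own left and right.

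Then I can coax the soft segments rearward with a brush, watching throughout. Anything that emerges goes into microvials labeled by side. Repeating the two views will show what moved and how the pouches relate to the apophyses posteriores. The warning comes from a lone specimen, so this comparison is my own check. If there are no pouches or lodged material, the job becomes routine.

Afterward I will clean her, preserving any sacs on the apophyses, and scan. Light staining and final photographs can follow, then glycerol storage alongside the microvials.

I still need to compare the length, thickness and shape of recovered setae with both moths' setae, search for sockets, and trace both pouch walls before calling anything asymmetric. The curator will get anatomy and contents described separately, with both states illustrated if they differ. I can report a match as suggesting transfer, but I cannot read emptiness as virginity.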